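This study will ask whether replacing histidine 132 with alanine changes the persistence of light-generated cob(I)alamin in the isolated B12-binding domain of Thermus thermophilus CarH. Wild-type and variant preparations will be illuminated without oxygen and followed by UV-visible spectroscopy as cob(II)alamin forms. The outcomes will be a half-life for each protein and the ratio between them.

Both proteins will be exchanged thoroughly into the same phosphate buffer before illumination and kept anaerobic throughout. The starting formulation, which has not been optimised, will be 50 mM sodium phosphate, 100 mM NaCl, pH 7.5.

This requirement takes priority because both proteins lose Co(I) faster in Tris than in phosphate. Wild type converts fully in about an hour in Tris at room temperature. Using Tris would understate the persistence available, and using different buffers could make a solution effect look like a mutation effect. Agreement among replicates would expose neither error. No pilot is needed to justify the switch for these two constructs.

Half-lives will be estimated from the decline at 388 nm in replicate sealed cuvettes, with the rise at 475 nm confirming Co(II) formation. Temperature, degassing and illumination will be matched. No timescale will be assigned solely to the protein or to trace oxygen on the strength of one buffer.

Every estimate will state buffer, concentration, pH and temperature, and the variant-to-wild-type ratio will be calculated from the phosphate runs alone.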